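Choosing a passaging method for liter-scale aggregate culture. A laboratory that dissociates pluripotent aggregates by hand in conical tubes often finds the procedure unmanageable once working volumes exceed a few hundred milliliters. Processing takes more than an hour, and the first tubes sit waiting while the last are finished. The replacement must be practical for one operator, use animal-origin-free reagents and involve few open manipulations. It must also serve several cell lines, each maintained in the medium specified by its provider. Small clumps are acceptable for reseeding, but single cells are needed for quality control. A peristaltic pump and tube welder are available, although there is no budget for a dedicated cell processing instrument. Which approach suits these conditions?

The best fit is enzymatic dissociation in the stirred vessel, using welded bags and the pump for fluid transfers. All aggregates are treated together with a recombinant enzyme such as TrypLE Select. However, cells grown in some media can lyse heavily, possibly from shear, while the survivors still show acceptable viability.

For a one-liter culture, a reasonable starting procedure is:

1. Settle the aggregates for five to ten minutes and pump off the medium through a dip tube.
2. Wash with 300 to 500 mL of calcium- and magnesium-free PBS, then settle and drain again.
3. Add 100 to 200 mL of warm enzyme, or enough to cover the impeller, and stir at 37°C for five to fifteen minutes. Sample every few minutes, stopping at single cells and small clumps, or sooner if stringy debris appears.
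4. Dilute with two to four volumes of the line's medium, pump into closed centrifuge bottles, and spin at 300 × g for five to ten minutes.
5. Resuspend and reseed with 10 µM Y-27632, digesting a small aliquot further for counting and quality control.

Digestion time should first be established for each line, in its own medium, in a small spinner. Compare each yield with that predicted by a well-mixed pre-harvest sample digested without stirring, and confirm that recovery and growth hold over three passages and at full scale. If recovery is poor, test slower stirring or gentle dissociation in a bag. If the main vessel cannot stir such low volumes, a smaller welded-on vessel serves instead.

EDTA at 0.5 mM suits enzyme-sensitive lines but loosens large aggregates unevenly. Pumping aggregates through an inline mesh is preferable when centrifugation is impractical, although it needs more tuning and a separate digest for quality control.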